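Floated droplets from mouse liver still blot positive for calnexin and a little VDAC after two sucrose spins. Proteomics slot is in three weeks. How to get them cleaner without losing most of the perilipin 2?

I'd add a high-salt wash and gentler flotations, since more identical spins won't remove ER and mitochondria tethered to the droplets. Perilipin 2 generally tolerates salt well.

1. Homogenise fresh, perfused liver with a few strokes of a loose Dounce in cold 250 mM sucrose, 20 mM Tris pH 7.4, 1 mM EDTA and protease inhibitors. Harsh shearing breaks droplets and traps membranes.
2. Clear at 1,000 g for 10 minutes, keeping the fat layer with the supernatant. Adjust to 20% sucrose, overlay with 5% sucrose and then plain buffer, and spin at about 30,000 g for 30 minutes in a swinging bucket with the brake off.
3. Incubate the droplets in 0.5 M NaCl for 15 minutes on ice and refloat.
4. Wash three times in buffer at 15,000 g for five minutes, withdrawing the liquid from underneath with a gel-loading tip, because transferring droplets causes much of the loss.

This week, split one prep between your current method, salt, and 100 mM sodium carbonate at pH 11.5. Blot equal proportions and compare calnexin and VDAC relative to perilipin 2. Use carbonate only if it is clearly better, as it also strips real peripheral droplet proteins.

Some calnexin will survive because ER contacts are real, so submit matched total membrane fractions too and score proteins by droplet enrichment.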